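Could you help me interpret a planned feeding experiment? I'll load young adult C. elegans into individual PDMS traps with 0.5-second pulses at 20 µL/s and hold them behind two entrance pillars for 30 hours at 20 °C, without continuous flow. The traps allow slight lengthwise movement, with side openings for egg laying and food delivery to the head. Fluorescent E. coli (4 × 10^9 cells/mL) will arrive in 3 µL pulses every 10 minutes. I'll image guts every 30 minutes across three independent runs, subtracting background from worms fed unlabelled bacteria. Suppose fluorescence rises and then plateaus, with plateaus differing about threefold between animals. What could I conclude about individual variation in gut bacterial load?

From the worm's position, the experiment begins with brief pushes into a channel, which may interrupt pumping for minutes. That is short against 30 hours. It then lies at a comfortable temperature, able to shift and lay eggs, with oxygen arriving through the PDMS.

The main concern is that confinement might stress or starve it enough to determine its gut load. However, each pulse brings roughly twelve million bacteria and far exceeds the volume of a worm-sized trap. Even if only a small fraction reaches the head, food should last the ten-minute wait, and waste is repeatedly flushed away. Restraint may shift average feeding somewhat, but creating a threefold spread would probably require some animals to be persistently obstructed or unwell. The design makes that unlikely, and retained hatched larvae or stopped pumping would be visible.

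The plateaus can therefore reasonably be read as real, roughly threefold individual differences in fluorescent bacterial load under these conditions, provided they persist across frames and appear within runs. Each plateau reflects intake balanced against digestion and defecation, so it does not identify which process differs. It also measures labelled material, including debris, and cannot alone establish live bacterial numbers or colonisation.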